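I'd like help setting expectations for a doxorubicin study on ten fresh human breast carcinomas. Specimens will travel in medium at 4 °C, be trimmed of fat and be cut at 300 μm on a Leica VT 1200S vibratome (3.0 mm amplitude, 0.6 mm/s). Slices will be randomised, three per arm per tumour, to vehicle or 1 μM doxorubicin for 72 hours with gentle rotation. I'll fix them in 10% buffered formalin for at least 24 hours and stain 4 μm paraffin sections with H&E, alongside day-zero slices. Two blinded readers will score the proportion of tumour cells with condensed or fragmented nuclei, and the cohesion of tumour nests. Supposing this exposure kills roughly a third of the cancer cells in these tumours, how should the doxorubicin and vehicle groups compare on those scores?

Your blade is the first thing that could imitate drug injury, since it can tear nests and crush nuclei in unfixed tissue. To obscure the comparison, though, that damage would have to extend through much of the slice. Slow vibratome cutting of fat-trimmed tumour should mainly affect the outer few cell layers of the 300 µm. Both arms share it, and your day-zero slices will show its extent, so taking sections below the cut faces should be enough.

Cold transport and three days in medium can also kill some cells. However, thin, gently rotated slices should be reasonably oxygenated, and background death would have to be extensive to hide the loss of a further third. Plastic and tissue take up some doxorubicin, but your assumed kill already allows for that. The vehicle should be harmless at the dilution needed for 1 µM. Formalin and paraffin processing cause some shrinkage and retraction around nests, equally in both arms, but do not fragment nuclei, and fixation beyond 24 hours is fine for H&E.

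The other question is whether killed cells remain visible. Some will shed or fade into ghosts that your nuclear score misses. Nearly all would have to vanish to erase the difference, which is unlikely when they are held in matrix with no incoming phagocytes. This should reduce the measured effect somewhat without changing its direction.

You should expect clearly more condensed or fragmented tumour nuclei with doxorubicin, and less cohesive nests as dying cells shrink and lose their contacts. Vehicle slices should remain close to day zero, with a little added damage. As a rough illustration, a vehicle score of 5 to 10% would become about 35 to 40% if all killed cells stayed recognisable, and somewhat less in practice. Loss of cohesion will probably be patchier than the nuclear change, so judge it against each tumour's own vehicle slices.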